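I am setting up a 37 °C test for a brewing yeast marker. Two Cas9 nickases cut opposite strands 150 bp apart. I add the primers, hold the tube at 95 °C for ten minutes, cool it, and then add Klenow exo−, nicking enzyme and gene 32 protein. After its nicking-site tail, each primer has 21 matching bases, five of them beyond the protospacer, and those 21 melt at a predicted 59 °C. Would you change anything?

I would order them as they are. A five-base 3′ overhang causes trouble when Cas9 remains bound, because the far complex apparently halts Klenow and leaves first copies that pair only with the other primer's overhang. That portion must then exceed a Tm of 50 °C unaided. Your ten minutes at 95 °C denature Cas9 and release the DNA before copying begins, so the first copies will contain the entire 21-base binding site. The ordinary Tm calculation across all 21 bases applies, and 59 °C is adequate.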